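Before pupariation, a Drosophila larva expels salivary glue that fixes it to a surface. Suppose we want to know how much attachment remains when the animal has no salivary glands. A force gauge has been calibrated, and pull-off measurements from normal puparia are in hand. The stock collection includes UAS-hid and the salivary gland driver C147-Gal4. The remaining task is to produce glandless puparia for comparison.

The measurement depends on a driver that leaves animals alive. C147-Gal4, like AB1, T155 and 34B, has yielded no surviving larvae with UAS-hid, probably because it also acts in vital tissues. Larger crosses are unlikely to help.

Use a GawB-derived hsp70-Gal4, and give no heat shock. This construct is constitutively active in larval salivary glands, so it can destroy them while permitting pupariation.

First cross it to UAS-nuclear-GFP and verify that fluorescence is confined to the glands in all three instars. Then cross it to a stock carrying both UAS-hid and the reporter. Rear at 25°C and always stay below 30°C, since heat can induce Gal4 throughout the body. Supply fresh, moist paste of roughly equal parts dry yeast and water, because the glands are thought to lubricate food. Confirm that glands are absent with hid and conspicuous in identically fed, reporter-only controls.

Survival and developmental delay are not established, so run a pilot. Divide the number of puparia required by the lower confidence limit of the fraction pupariating, and start with at least that many hatchlings.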